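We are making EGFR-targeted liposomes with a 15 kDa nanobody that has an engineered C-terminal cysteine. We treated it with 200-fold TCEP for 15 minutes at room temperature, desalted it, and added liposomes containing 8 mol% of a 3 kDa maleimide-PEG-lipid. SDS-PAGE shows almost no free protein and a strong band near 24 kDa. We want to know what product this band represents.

Each captured thiol adds one lipid, so attachments = (conjugate mass − nanobody mass) / lipid mass. Here, (24 − 15) / 3 gives three. The terminal cysteine supplies only one, so TCEP apparently opened the buried disulfide too. Free protein disappears either way, which hides the problem.

Fewer thiols and sparser maleimides mean fewer attachments. Reduce for 5 minutes at room temperature, or 15 on ice, desalt immediately, and use 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Look for an 18 kDa band with little free protein. Gel counts are inferences, which mass spectrometry can check.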